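Dear student,

Anyone mapping chromosome contacts in fixed tissue would assume that a thick, sturdy slice will digest if left in enzyme overnight. Yet the enzyme MboI cuts DNA poorly in liver slices much over 10 µm, possibly because it struggles to diffuse through crosslinked material. A specimen can be surrounded by a reagent and still be largely untreated. That brings me to your proposal.

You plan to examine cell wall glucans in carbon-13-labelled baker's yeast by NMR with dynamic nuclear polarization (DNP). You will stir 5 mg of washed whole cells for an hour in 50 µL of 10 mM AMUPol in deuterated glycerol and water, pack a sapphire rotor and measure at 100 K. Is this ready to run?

You too are relying on a dissolved agent to enter dense material unassisted, and whatever it misses will seem unresponsive. Your radical corresponds to the enzyme, and the wall to the slice. I suspect that the glucans will gain little signal, and that you might dismiss DNP unfairly.

In fungal mycelium, mixing can give no enhancement however long it lasts, whereas grinding in the radical solution gives about 30-fold, probably by bringing radical close to the wall polymers. That evidence covers one species, so pilot it in yeast first. Since you have no slice to cut thinner, grind a second 5 mg portion in 50 µL of the solution for 10–15 minutes. Compare the two microwave on/off ratios at 99–105 ppm, where wall sugars appear, and adopt grinding if it wins.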